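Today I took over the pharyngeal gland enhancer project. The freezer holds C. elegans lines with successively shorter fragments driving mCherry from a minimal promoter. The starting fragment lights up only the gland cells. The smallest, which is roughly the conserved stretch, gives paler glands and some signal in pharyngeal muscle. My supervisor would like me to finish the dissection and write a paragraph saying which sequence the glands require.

My first impulse is to write that only the conserved stretch matters. But why has muscle appeared? If activating and repressing sites are packed together, trimming may have exposed a general activity that happens to include glands. All I know is that this piece works when isolated. It could still be silent inside a full-length fragment with altered ends.

I need a sound baseline, so I will use the shortest gland-specific fragment, with some margin outside the conservation in case the alignment missed an edge. Every truncation gets separate scores for glands, muscle and other cells. The pale, leaky piece does not count as a miniature enhancer, and I will flip it to see whether its gland signal survives.

The main gap is that nobody has changed the ends while holding length constant. I will substitute the upstream end, the downstream end and both, and pair each construct with the corresponding deletion. These operations leave different junctions and spacing, so I cannot predict one from the other.

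Next I will cut the core in half and make block mutations, looking for parts that drive or restrain expression. Whatever looks informative goes back into the baseline fragment for another test.

Suppose the substituted constructs are dark. I will want several independent lines, each showing the transformation marker, examined alongside baseline animals. I might have created a repressor site, but that becomes less plausible if two nonoverlapping replacements each turn the reporter off. A different filler sequence will check this, as will native fragments of intermediate length. I should remember that an intermediate fragment can be silent even when a shorter one works.

My paragraph will name the construct behind every claim of necessity or sufficiency. The precedent for such disagreement is slim, so my ends may prove unimportant. Either way, these reporters will not settle what the endogenous locus requires.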